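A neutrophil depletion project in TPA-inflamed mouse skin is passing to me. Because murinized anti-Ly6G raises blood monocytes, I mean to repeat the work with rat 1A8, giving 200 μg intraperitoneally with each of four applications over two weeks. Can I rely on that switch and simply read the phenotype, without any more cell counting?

Yes, rat 1A8 is the right choice. At this dose in this model, it depletes neutrophils with no detectable rise in monocytes. But no, I can't drop the counting.

It removes neutrophils less thoroughly than the murinized form, and mice can develop a neutralizing response to it. Without endpoint skin counts, an unchanged phenotype might just mean that plenty of neutrophils remained. Steady monocytes are the whole purpose of the repeat, so I must show those in my own animals too.

I'll include an inflamed rat isotype group, take blood a day after every dose, and add counting beads to the terminal skin digest. Both populations get reported as numbers, with Ly6G left out of the neutrophil definition. A higher monocyte share with an unchanged number is acceptable.

Even good depletion will leave enough survivors to weaken a negative finding, so the murinized experiment stays in the comparison. If the counts pass and the phenotypes match, I'll regard added monocytes as an unlikely cause and write it up. Otherwise I'll move to a genetically neutropenic line and count the same cells there.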